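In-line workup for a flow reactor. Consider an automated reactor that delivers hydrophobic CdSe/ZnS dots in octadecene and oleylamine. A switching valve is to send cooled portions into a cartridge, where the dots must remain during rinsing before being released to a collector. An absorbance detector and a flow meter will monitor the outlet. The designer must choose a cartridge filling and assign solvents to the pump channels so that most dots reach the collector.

It is tempting to copy the bench workup and assign ethanol to the loading channel. A centrifuge, however, needs only that agglomerates sediment, whereas a cartridge must hold them against flow. To the eye, ethanol agglomerates do not adhere to flat slides, and their capture in packed beds remains unproven.

The established choice is silanized nonporous glass beads with methanol, in which the oil remains a separate phase. Use octadecyl-silanized beads of 70–110 μm, and measure VE, the volume needed to clear 99.5% of a dye pulse. Program methanol conditioning and loading, 2 VE of methanol, 0.5 VE of ethanol, and finally hexane. Ethanol is useful as the second wash because it extracts more oil and ligand per volume. A 24 mL cartridge handles 2 mL of crude at 10 mL/min and returns roughly four fifths of the dots.

This performance is known for one crude containing 19% oleylamine. Test the reactor's output on a small cartridge, comparing dilution-corrected first-exciton absorbance times volume in feed, waste and product. If the dots are retained, assign methanol to the loading channel.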